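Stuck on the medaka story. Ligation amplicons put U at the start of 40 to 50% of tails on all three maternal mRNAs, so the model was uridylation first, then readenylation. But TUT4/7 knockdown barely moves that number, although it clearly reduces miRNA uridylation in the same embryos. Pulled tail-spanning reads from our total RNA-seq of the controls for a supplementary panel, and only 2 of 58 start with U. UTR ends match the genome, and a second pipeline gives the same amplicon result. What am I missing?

The excess U is most likely an artefact of the amplicon method, which can show far more U at the start of tails than other methods. At 40 to 50%, you would expect 23 to 29 of those 58 reads. The RNA-seq is your independent check, whereas both pipelines inherit any fault in the library. The cause is uncertain, but I would check these:

1. The junction may be miscopied or misread, through slippage or an oligo(dT)-containing primer or splint. Check whether the U extends a templated U run, has low quality or matches an oligo's junction base. If so, use adapter-only priming and UMI consensuses.

2. Ligation or PCR may enrich a rare, real uridylated population, a bias Sanger clones would share. Look for shorter tails or heavy duplication among U reads, then use UMIs and fewer cycles.

3. Both pipelines may mishandle orientation, since a figure near half could reflect reverse reads. Split the calls by strand and inspect raw reads today.

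To test the method, spike embryo RNA with a synthetic transcript carrying one of these UTRs, a barcode and a pure encoded tail. If it acquires U, the method creates it. An equimolar, separately barcoded U-containing version measures enrichment.

Also recount each transcript from unaligned RNA-seq reads, since requiring pure A would discard U-containing tails. If the methods then agree, individual reads show U followed by A and the spike-ins behave, U added during oogenesis could have escaped your knockdown. Until then, I would shelve the model and report both methods' counts, describing the amplicon U as possibly technical.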